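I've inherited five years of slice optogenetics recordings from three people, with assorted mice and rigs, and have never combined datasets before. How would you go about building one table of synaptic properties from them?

I'd reanalyze the raw traces with one script, keeping one row per cell and condition.

1. Inventory the files and notebooks, assigning unique mouse and cell IDs.
2. Record experimenter, rig, age, genotype, cell type, opsin, delivery method, temperature, solutions, drugs, holding potential and light settings. Leave unknowns blank.
3. Standardize units and check how each rig marks light onset.
4. Extract amplitude, latency, jitter, kinetics and paired-pulse ratio, checking about ten cells per person by eye.
5. Flag poor recordings, such as those with series resistance changing over 20%, without deleting them.
6. Plot each measure by rig, temperature and delivery method before pooling, since these can shift timing and amplitude. Keep reporter and viral latencies separate, as reporter responses can start later. A steady delay adds no jitter, so jitter may still pool with strong flashes, but check within each pathway.

Model mouse as a random effect. If a genotype was recorded on only one rig, compare it only with controls from that rig.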